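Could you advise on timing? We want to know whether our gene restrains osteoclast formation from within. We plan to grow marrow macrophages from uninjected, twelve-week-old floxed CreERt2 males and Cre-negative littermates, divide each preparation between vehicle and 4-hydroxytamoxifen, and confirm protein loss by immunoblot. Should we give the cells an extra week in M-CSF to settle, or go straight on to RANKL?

The drug's own action on osteoclasts is the obvious concern, but your Cre-negative cells let you subtract that. A settling period would be aimed at differences brought in from earlier life, much as the heme in a Haemophilus starter culture affects how the bacteria later endure starvation. Marrow from a globally deleted mouse can likewise make extra osteoclasts, probably because of its former surroundings, and so cannot prove an intrinsic role.

That requires the compared cells to have different pasts. Your donors are uninjected, and each treated well has a vehicle partner from the same bones, so an extra week has nothing to even out. Once the blot confirms loss of the protein, go straight on to RANKL.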